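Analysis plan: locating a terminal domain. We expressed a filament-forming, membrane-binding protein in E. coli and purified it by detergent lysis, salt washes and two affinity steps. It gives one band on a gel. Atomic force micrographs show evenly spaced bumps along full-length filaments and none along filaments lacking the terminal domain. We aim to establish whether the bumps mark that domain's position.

Assignment will wait for lipid analysis of both constructs. Bacterial lipid can apparently survive such purification, and it would share its binding domain's spacing and disappear with it, so the truncation cannot decide the matter. We will extract each preparation and a buffer blank with chloroform and methanol, then look for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and leftover detergent by mass spectrometry. A lipid spike will establish recovery, and standards will set the detection limit. We will favor protein if sensitive assays are negative and the bumps have a fixed, domain-sized volume.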